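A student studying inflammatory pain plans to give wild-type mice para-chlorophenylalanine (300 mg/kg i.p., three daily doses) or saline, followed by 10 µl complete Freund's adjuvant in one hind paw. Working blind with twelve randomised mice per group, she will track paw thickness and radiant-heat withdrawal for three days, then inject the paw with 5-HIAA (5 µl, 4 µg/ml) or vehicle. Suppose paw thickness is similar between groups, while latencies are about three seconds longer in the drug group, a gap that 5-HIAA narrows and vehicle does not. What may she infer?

I know that para-chlorophenylalanine inhibits tryptophan hydroxylase, so this regimen should lower serotonin and its metabolite 5-HIAA. Longer latencies mean less heat sensitivity, and similar paw thickness makes reduced swelling an unlikely explanation, although it says little about which immune cells are present.

My first concern is that the drug acts throughout the body, including on spinal serotonin pathways, and could change baseline responsiveness or skin temperature. That could contribute to a three-second gap, so I would look at pre-adjuvant and opposite-paw latencies. Still, mice that were simply too sluggish to withdraw should not be preferentially restored by a tiny paw injection. The dose is only 20 ng, roughly 20 µM in the syringe, which makes a local action much likelier than a central one. That concentration adds negligible acidity to a buffered vehicle, and the vehicle group covers the needle and volume. Nor is 5-HIAA converted back to serotonin, so it is not refilling the depleted stores.

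My other concern is whether 5-HIAA replaces something missing or sensitises the paw independently. An equal effect in both groups would leave the gap unchanged, so narrowing favours replacement. However, if the saline mice already withdraw about as fast as the assay allows, any sensitiser could narrow it. That matters only if their latencies are near the floor, which she can judge from her readings and avoid with a moderate lamp intensity.

She may infer that the drug reduces heat sensitivity in the inflamed paw without measurably reducing swelling, and that local 5-HIAA is sufficient to restore part of that sensitivity. This supports a contribution from peripheral 5-HIAA to inflammatory heat hyperalgesia. It does not establish that losing 5-HIAA explains the whole drug effect, or identify the receptor or cell involved. I would next measure paw 5-HIAA and serotonin to confirm depletion and see whether the replacement dose approximates endogenous levels.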